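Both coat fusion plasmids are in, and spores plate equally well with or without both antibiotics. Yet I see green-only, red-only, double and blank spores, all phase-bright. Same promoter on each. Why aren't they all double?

Most likely because the fusions are on plasmids, which can give this mixture even when nearly every spore is resistant. Coat fusions are made in the mother cell, whereas resistance on plating reflects the plasmids in the forespore, so a blank spore can still carry both. Uneven copy number or partitioning may be responsible, but the cause isn't settled.

The most dependable fix is integrating one copy of each, in tandem at amyE with a terminator between them, or separately at amyE and thrC. Expect dimmer but more uniform labeling. Meanwhile:

- Copy numbers can drift between cells, especially if the plasmids share a replicon. Use compatible replicons and maintain both selections into sporulation, though blanks may persist.
- The fusions may compete for assembly, especially on the same anchor. Try different anchors, such as CotB and CotY.
- Weak signals may fall below detection. Set thresholds using untagged and single-color spores, then score a few hundred picked in phase contrast.

Image sporulating cells before mother cell lysis. Mother cells that are already single-colored suggest copy number or expression differences, while double-colored ones yielding single-colored spores suggest assembly.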